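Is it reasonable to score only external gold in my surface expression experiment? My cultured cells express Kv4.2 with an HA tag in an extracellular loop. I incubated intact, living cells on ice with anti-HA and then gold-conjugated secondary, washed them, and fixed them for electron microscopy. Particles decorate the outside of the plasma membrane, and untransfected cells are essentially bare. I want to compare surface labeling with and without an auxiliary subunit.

Count the external particles and divide by the membrane length sampled. Unexpected sidedness is a concern when antibodies meet already fixed tissue, as with K57/1, which labels the cytoplasmic side in rodent brain despite its extracellular Kv4.2 immunogen. Your antibodies bound intact, living cells and were washed off before fixation, so they had no access to the cytoplasmic surface, and the cold suppressed uptake. Your usual reading holds. Score cleanly cross-sectioned membranes blind, use the same distance cutoff for both conditions, subtract the untransfected density, and compare across independent transfections.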